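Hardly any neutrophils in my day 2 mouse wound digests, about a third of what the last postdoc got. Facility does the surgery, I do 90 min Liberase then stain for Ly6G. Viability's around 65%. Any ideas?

I'd suspect the digest first, since 90 minutes is hard on neutrophils and 65% viability suggests you're losing them. In order, I'd check these:

1. The digest may be too harsh. Mince finely and try 30 to 45 minutes at 37°C with about 0.25 mg/mL Liberase TL and 0.1 mg/mL DNase I. Quench in cold buffer with serum and 2 mM EDTA, then stain immediately. Check which blend the postdoc used, as TM and TH are more aggressive.
2. The facility may have changed its care. Ask for both sets of surgical records, because added meloxicam or carprofen can reduce recruitment. If so, discuss buprenorphine with the vet.
3. You may be discarding them with the scab, where many neutrophils sit. Collect scab, wound bed and a consistent 2 mm margin.
4. Staining or gating may be hiding them. Use clone 1A8 with Fc block, omit competing Gr-1 antibody, and backgate from CD45 and CD11b.

For a quick test, split wounds between 40 and 90 minute digests with counting beads, and stain bone marrow with and without digestion. Poor staining in fresh marrow implicates the panel, while loss after digestion implicates processing.

Fix one wound for Ly6G histology too. Plentiful neutrophils there confirm losses during preparation and give you a fallback readout, while scarce ones point back to surgery or medication.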